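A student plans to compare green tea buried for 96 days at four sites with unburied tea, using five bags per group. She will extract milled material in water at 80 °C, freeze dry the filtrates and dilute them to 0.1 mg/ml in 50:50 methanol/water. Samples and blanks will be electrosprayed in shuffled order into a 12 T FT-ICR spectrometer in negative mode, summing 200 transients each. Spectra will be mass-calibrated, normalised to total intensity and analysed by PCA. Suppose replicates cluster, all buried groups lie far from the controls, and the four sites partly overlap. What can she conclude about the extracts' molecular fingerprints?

It helps to trace what reaches the detector. During burial, tea loses material through leaching and microbial consumption, transforms some of the remainder, and may gain microbial or soil compounds. Hot water then recovers only the soluble fraction, filtration removes particles, and freeze drying loses volatiles. Negative electrospray favours acidic and phenolic molecules, while dilution to a fixed concentration and normalisation remove information on total yield. These steps define the fingerprint, but all groups pass through them, so the comparison remains meaningful. Leaching could explain much of the separation, which would still be a real change in the extract.

Could variation in spraying or detection create the pattern? It would have to exceed the replicate scatter and consistently follow burial status. Shuffling makes that very unlikely, summing 200 transients reduces random noise, and normalisation removes overall sensitivity changes. Clustered replicates acquired in shuffled order show that this variation is small beside the separation.

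Soil salts or other co-extracted material could also alter ionisation in a way that shuffling would not remove. That might shift individual peaks or subtle site differences, but it is unlikely to outweigh the extensive loss of soluble tea constituents over 96 days. She can check that the loadings are dominated by plausible organic ions, with little contribution from salt clusters or blank peaks.

She can conclude that burial clearly changed the water-extractable, negative-ion molecular fingerprint at all four sites, and that this shared change is larger than the differences among sites on the plotted components. Partial overlap means the sites are not cleanly resolved there, although smaller differences may exist and could be examined using the buried samples alone. The result describes relative composition, so it does not give absolute compound losses or separate microbial decay from leaching.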